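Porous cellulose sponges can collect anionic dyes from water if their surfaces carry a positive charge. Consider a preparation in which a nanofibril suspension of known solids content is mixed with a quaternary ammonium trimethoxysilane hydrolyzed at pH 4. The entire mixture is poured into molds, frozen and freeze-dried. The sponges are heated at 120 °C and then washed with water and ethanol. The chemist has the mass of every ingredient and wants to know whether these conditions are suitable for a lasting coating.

The suitable pH for a silane treatment depends on whether the reagent can escape before it is fixed. Mild acid promotes hydrolysis while keeping condensation slow. If fibrils are separated from such a bath and washed while uncured, almost no silane may remain, probably because it is still soluble. Fibrils processed in that order should react near pH 8 for about 24 hours, although some aggregation results.

In the sponge preparation, the entire mixture enters the mold. Freeze-drying removes the solvent and leaves the nonvolatile silane among the fibrils, where heating can condense it before any washing occurs. The conventional acidic treatment is therefore appropriate. It also limits premature particle formation while the ingredients are being mixed.

Begin by calculating the dry cellulose mass from the solids content. The silane dose in mmol/g is 1000 × solution mass × silane mass fraction / (molar mass × dry cellulose mass), with masses in grams. The common dimethyloctadecyl chloride reagent has a molar mass of 496 g/mol. Choose a modest dose, since everything added will dry into the sponge.

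Add the silane to water, adjust to pH 4 with acetic acid, and allow about two hours for hydrolysis. Blend it evenly with the fibrils and confirm the pH. Fill the molds without decanting, freeze, and dry completely. Cure at 120 °C, taking one hour as a starting point. Only then wash with water and ethanol, and dry to constant mass.

Retention should be confirmed for each new formulation against a sponge made without silane. A lasting mass gain and stronger infrared absorption near 2850 and 1467 cm⁻¹ indicate that the coating remains, while a positive zeta potential on dispersed fragments confirms its charge. None of these measurements proves covalent attachment to cellulose.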